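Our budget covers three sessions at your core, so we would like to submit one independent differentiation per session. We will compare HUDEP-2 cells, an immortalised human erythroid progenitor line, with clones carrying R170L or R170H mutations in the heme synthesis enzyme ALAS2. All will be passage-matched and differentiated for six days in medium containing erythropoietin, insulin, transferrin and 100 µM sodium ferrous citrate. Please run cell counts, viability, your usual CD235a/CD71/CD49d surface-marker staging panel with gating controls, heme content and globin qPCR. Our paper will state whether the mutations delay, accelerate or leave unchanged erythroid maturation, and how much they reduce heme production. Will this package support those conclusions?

The cytometer will record antibody binding to three surface proteins, and turning those signals into a maturation stage assumes that they follow the same programme in mutant and parental cells. Normally CD235a rises while CD49d and CD71 fall. However, CD71 is the transferrin receptor, whose messenger RNA is stabilised when cytosolic iron is scarce. An ALAS2 defect reduces iron consumption and can trap iron in mitochondria, particularly with added ferrous citrate. CD71 could therefore shift in either direction without any change in stage, and gating controls would not reveal this.

The other readouts offer only partial protection. CD235a is already substantially expressed in HUDEP-2 cells and plateaus, leaving CD49d to carry most of the staging. Globin qPCR cannot arbitrate, because heme promotes globin transcription by removing the repressor BACH1. A heme-poor cell maturing on schedule could thus show low globin and altered CD71, convincingly imitating a delay. Nuclear condensation and cell morphology would provide evidence less directly tied to iron and heme.

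Heme content is a more direct measurement, and counts and viability allow correction for cell number and a check on death. Since heme accumulates during maturation, though, the deficit should be reported as net accumulation per cell and interpreted alongside a trustworthy stage. Running one differentiation per session is harmless provided every genotype is included each time, because shared day effects then cancel in the comparisons.

The package should support the heme comparison, but there is a substantial risk that it would misclassify maturation. That weakness is fairly certain, although the direction of any error is not. Keep the three sessions and add May-Grünwald-Giemsa cytospins from each differentiation at days zero, three and six, so that starting differences can be separated from pace. Have them staged blind by nuclear size and chromatin condensation, since cytoplasmic colour itself depends on hemoglobin. Base the maturation claim on those counts, with the flow panel as supporting evidence.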